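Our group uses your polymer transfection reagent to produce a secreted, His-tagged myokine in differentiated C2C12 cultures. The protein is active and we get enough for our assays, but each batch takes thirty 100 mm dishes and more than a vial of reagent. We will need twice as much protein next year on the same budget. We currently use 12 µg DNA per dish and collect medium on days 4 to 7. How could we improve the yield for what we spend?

Your best saving is to make a stable C2C12 pool, so you no longer transfect every batch. Transfect a selectable piggyBac or Sleeping Beauty construct with its transposase, select for one to two weeks while keeping cells subconfluent, and bank early passages. Use an inducible promoter if the myokine impairs differentiation.

Meanwhile, collect and replace the medium daily from day 1 to day 9, watching for detachment after day 7, and assay each harvest. You may be discarding useful medium, though early material comes partly from myoblasts and needs an activity check.

If you transfect in suspension, try attached myoblasts at about 95% confluence, since suspension gives few myotubes and little expression, at least with GenJet. Apply complexes for 20 minutes in just enough serum-free DMEM to cover the cells (roughly 2.5 mL per dish), add growth medium, and differentiate about 3.5 hours later. Compare yields in a few dishes first.

Next, test the equivalent of 6, 9 and 12 µg DNA per dish in six-well plates (about 1, 1.5 and 2 µg per well), each with 2, 3 and 4 µL reagent per µg. Choose by protein recovered per unit cost. If half the dose gives a similar yield, the same reagent covers twice the dishes.

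Check your purification flow-through too, since culture medium can strip nickel and weaken binding. Buffer exchange or a strip-resistant resin fixes that.

If the protein needn't come from muscle cells, suspension HEK293 cells will probably give much more for the money. Compare activity and glycosylation with your current material before switching.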